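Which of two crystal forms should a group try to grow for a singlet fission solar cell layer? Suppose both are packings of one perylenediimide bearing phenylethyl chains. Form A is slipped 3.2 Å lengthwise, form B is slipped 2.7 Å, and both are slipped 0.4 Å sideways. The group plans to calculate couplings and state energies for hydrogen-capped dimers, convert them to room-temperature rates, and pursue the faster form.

Each predicted rate comes from two properties of the model dimer: the coupling V between singlet and triplet pair, and ΔE, the triplet-pair energy minus the singlet energy. With rate proportional to V² exp(−ΔE/2kT),

rate(A)/rate(B) = (V_A/V_B)² exp[−(ΔE_A − ΔE_B)/2kT].

A coupling error cancels only if it scales both forms equally. In perylenediimides packed like A, hydrogen or methyl caps give about 0.6 of the phenylethyl coupling, although excitation energies scarcely shift. Squared, that leaves just over a third. Ethyl restores A's coupling to within about a tenth, yet lowers B's by about a quarter relative to hydrogen, reversing their coupling order. The cap therefore stays in the ratio.

So give A at least ethyl. Whether ethyl suffices for B is unsettled, so compute B with ethyl and full chains at identical geometry and level, lengthening the cap until the couplings agree.

Compare ΔE between capped and full models too, since a rise of 2kT ln 4, about 0.07 eV, cancels a doubled coupling. Choose the faster form if its lead exceeds the remaining trimming error, and otherwise keep both candidates.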